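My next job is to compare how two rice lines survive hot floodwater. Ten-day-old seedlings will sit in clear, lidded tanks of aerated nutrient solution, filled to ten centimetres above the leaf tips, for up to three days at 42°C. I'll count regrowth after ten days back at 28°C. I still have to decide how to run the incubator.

Days of severe heat make me think about whether evaporation could outstrip water supply. When young rice stands with only its roots in solution, the shoots probably dry lethally, and the air's humidity changes how many survive. Such an assay partly ranks water retention.

That requires leaves in contact with air. Mine will be underwater throughout, so they can't transpire, and the incubator's humidity has no way to dry them.

I'll use the ordinary incubator at whatever humidity it gives. I'll prewarm the solution, confirm 42°C with a probe among the plants, mix both lines in every tank, and pilot several durations to find one that leaves some alive.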